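A response that reaches its limit on a fraction of the available activity cannot tell you whether the remainder is there.

Take prostate cancer cells treated with an androgen receptor blocker. Under gentle stress, those depleted of the receptor are slow to gather RNA and protein into granules. Under severe stress they keep pace, probably because the stimulus overwhelms any need for the receptor's assistance. A real contributor then looks dispensable, as it can in any undemanding test.

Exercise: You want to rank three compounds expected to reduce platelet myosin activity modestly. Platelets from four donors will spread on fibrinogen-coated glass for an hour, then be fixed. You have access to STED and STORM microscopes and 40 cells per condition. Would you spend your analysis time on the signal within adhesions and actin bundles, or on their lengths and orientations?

Solution: Length and orientation show that a structure has formed, and formation may be complete well below full activity. Laying out the platelet cytoskeleton corresponds to making granules under severe stress, since it apparently succeeds with little help from myosin. Force can fall by half without disturbing the layout, so all three compounds could tie with vehicle.

Choose the internal signal. The granule assay is rescued by gentler stimulation, but here you keep the conditions and measure packing, which mild myosin inhibition loosens while sparing adhesion length almost entirely. Use STORM to find vinculin nanocluster area and density, meaning localisations divided by cluster area. Use STED for actin intensity per bundle width and median myosin IIA cluster intensity. Include 3 µM blebbistatin, which should raise cluster area and lower the other three measures. Compare paired donor summaries, and confirm the resulting ranking by measuring force on microposts.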